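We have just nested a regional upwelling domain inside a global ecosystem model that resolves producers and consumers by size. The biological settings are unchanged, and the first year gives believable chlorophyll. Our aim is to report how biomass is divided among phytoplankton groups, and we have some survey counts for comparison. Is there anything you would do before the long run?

Check whether all your consumers share one low-prey refuge. That can put picoplankton first and diatoms last, even inshore, behind perfectly believable chlorophyll.

Use a threshold that increases with grazer volume instead: T = 0.012·V^0.27 mmol C/m³, with V in µm³. Drive each grazer's feeding with max(F − T, 0), where F is its total preference-weighted prey. This exposes small cells to grazing while sparing larger ones.

The rule still awaits experimental confirmation, so compare it and a shared-threshold control with your surveyed group biomass before tuning anything else.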